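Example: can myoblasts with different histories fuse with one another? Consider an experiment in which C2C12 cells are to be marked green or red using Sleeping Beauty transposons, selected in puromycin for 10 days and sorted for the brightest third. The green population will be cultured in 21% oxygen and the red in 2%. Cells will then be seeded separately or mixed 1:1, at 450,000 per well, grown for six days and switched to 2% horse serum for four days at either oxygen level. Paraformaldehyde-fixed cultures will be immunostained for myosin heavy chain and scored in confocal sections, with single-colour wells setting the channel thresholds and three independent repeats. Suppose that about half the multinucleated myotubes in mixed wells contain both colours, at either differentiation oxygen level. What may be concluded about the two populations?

Let's follow one myoblast. It acquires transposon insertions, survives puromycin and is sorted for high expression, any of which might reduce its ability to fuse. But we have a pool of cells with different insertion sites, and C2C12 cells generally tolerate fluorescent proteins well. To undermine the result, labelling would have to create false double-coloured myotubes, whereas impaired fusion would make them rarer. The separately seeded wells also show us whether each population differentiates.

Next, our cell spends six days beside cells of the other colour, sharing their medium and oxygen. Its acute oxygen response adjusts within minutes to hours, and it probably divides and becomes crowded before the serum switch. By fusion, it may retain little of its earlier state. That would matter if we claimed that a currently hypoxic cell fuses with a well-oxygenated one, but our question concerns cells with different histories, and those histories remain different.

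Finally, our cell fuses, and its fluorescent protein spreads through the shared cytoplasm. Could a red cell lying over a green myotube fool us? Occasionally it could, but confocal sections, myosin outlines and single-colour thresholds make overlap or bleed-through an implausible explanation for half the myotubes.

We can conclude that both populations remain fusion-competent and readily fuse with one another, forming hybrid myotubes at either differentiation oxygen level. Their earlier culture at 21% or 2% oxygen leaves no lasting barrier to fusion under this protocol. The figure of one half does not establish random partner choice or equal efficiency, because it also depends on nuclei per myotube, the final colour ratio and local patches of sister cells.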